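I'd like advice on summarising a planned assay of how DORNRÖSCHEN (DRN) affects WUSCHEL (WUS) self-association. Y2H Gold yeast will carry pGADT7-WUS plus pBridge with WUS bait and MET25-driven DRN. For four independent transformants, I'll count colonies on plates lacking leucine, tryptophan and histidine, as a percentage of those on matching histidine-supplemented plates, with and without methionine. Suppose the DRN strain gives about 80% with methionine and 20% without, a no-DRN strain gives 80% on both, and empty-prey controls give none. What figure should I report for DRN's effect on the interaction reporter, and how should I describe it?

My first thought is that removing methionine does more than switch on DRN. It changes sulphur metabolism and can limit growth, so could it lower the score by itself? It would have to cut histidine-independent colony formation fourfold. But each count is divided by its matching histidine-supplemented plate, and the no-DRN strain stays at 80% in both media, so the medium alone doesn't explain the fall.

Next I wonder what else DRN does to yeast. An induced plant transcription factor could be a burden, but general loss of viability would also affect the histidine-supplemented plates and largely cancel. I'd check that their colony numbers and sizes look normal. DRN could also lower WUS fusion levels or interfere with reporter activation. Nothing here points to that, although a blot and an unrelated interacting pair would be needed for a stronger mechanistic claim. The empty-prey result tells me that the WUS bait isn't driving growth alone.

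Then there is methionine's incomplete repression of MET25. If leaky DRN mattered, I'd expect the repressed strain to fall below the no-DRN strain. Both give 80%, so that baseline looks sound.

I'd therefore report a 75% relative reduction in the fraction of colonies growing without histidine, from 80% to 20%, which is fourfold or 60 percentage points. Correcting for the no-DRN strain changes nothing, because its ratio is one. I'd calculate the ratio for each transformant and give the mean and spread. My wording would be: “Inducing DRN reduced WUS–WUS-dependent HIS3 reporter colony formation by 75%, whereas methionine withdrawal had no effect without DRN, consistent with DRN interfering with WUS self-association in yeast.” Since colony formation is a threshold readout, the figure describes the reporter and isn't a measure of binding affinity or dimer abundance.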